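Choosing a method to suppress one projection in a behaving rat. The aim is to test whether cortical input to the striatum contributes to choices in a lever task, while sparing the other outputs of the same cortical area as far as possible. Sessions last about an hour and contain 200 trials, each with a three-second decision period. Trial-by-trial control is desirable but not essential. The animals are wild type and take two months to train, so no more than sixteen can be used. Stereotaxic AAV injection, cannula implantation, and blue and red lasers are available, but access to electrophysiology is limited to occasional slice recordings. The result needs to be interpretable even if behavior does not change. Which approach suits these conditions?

I would express hM4Di in cortex and infuse CNO through bilateral striatal cannulas. This suppresses release locally for the session while largely sparing other outputs.

Use ten hM4Di rats and six fluorophore controls, allowing six to eight weeks for expression during training. Start with 300 to 500 nL of 1 mM CNO per side, 10 to 15 minutes beforehand, in repeated sessions counterbalanced with vehicle.

To make a null interpretable, coexpress ChR2 and confirm in slices that CNO reduces light-evoked striatal currents. Muscimol through the same cannulas tests whether that site matters at all.

The alternative is eOPN3, which avoids infusions but recovers over minutes, so it suits blocks of trials. Avoid chloride channel opsins at terminals, where they can trigger release.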